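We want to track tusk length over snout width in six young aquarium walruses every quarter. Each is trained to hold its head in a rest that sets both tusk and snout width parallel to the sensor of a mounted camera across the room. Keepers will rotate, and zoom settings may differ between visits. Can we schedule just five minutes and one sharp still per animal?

The changing zoom might alarm people, but it magnifies tusk and snout equally and drops out of your ratio.

A more serious question for any lone photograph is whether the object lies square to the view. An unknown slant shortens its image, which is why wild walruses scored from one attractive frame tend to be aged too young. That requires the tusk to stray out of the image plane, and your head rest holds it in that plane. Searching extra frames would only recover the pose you already have.

Book the five-minute slots, take one sharp still per animal, and divide tusk length by snout width as usual.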